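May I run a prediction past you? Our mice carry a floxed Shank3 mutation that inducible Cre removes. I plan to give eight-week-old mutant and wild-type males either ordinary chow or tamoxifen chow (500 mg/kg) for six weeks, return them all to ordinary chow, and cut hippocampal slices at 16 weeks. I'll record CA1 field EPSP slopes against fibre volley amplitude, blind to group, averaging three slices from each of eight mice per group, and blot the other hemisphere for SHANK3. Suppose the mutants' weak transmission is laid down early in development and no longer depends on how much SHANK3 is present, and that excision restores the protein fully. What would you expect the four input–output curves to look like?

My first thought is what tamoxifen does besides activating Cre. It modulates oestrogen receptors, which influence CA1 transmission, so it could conceivably strengthen mutant synapses and imitate repair. However, six weeks of feeding ends at 14 weeks, leaving two weeks for a drug that mice largely clear within days, and the slices are then washed in drug-free solution. A false rescue would need a lasting effect about as large as the deficit itself. That seems unlikely, and treated wild types would reveal any general shift.

The chow is also unpalatable and causes early weight loss, but mice usually adapt and recover on ordinary food. I wouldn't expect that to alter the response to a given fibre volley appreciably. I'm assuming all groups carry the Cre transgene, so its presence doesn't distinguish them.

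On your suppositions, I expect four rising curves in two pairs. The wild-type curves should roughly overlap on top, while the two mutant curves overlap below them, with smaller EPSP slopes at matched volley amplitudes. That is a genotype effect with little treatment effect or interaction, even though the blot shows SHANK3 restored to wild-type levels in the tamoxifen-fed mutants.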